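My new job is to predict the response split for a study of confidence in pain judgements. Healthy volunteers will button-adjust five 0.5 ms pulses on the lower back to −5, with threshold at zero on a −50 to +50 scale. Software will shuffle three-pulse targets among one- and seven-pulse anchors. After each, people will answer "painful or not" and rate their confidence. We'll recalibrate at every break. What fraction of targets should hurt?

On paper I'd say one in five or fewer, because we start below threshold and then reduce temporal summation. But that arithmetic assumes that a judgement survives a change in who controls the event. People probably feel less pain from something they govern and foresee than from the same thing sprung on them. Strong stimuli nearby may add sensitization, though the contributions are unknown.

Our volunteers govern the calibration, whereas the targets arrive unannounced among painful anchors. My paper estimate should therefore be too low. If we trusted it, we might mistake a flood of "painful" answers for a liberal response criterion.

Reasoning gives me only the direction. The size is a particular fact about this procedure: in conditioning tasks, the increase outweighs both downward adjustments, and about three quarters of such trains hurt. That evidence is narrow and our task differs, so I'll provisionally predict a painful majority. I won't expect the breaks to correct it, because repeated self-calibration leaves the bias in place and ratings can grow even as rising currents suggest habituation.

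Before fixing trial numbers, I'll pilot the shuffled sequence and count ratings above zero in each block. If they are well over half, I'll try a target of −10. That is untested, so a second pilot must check the split and whether the long anchor still hurts.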